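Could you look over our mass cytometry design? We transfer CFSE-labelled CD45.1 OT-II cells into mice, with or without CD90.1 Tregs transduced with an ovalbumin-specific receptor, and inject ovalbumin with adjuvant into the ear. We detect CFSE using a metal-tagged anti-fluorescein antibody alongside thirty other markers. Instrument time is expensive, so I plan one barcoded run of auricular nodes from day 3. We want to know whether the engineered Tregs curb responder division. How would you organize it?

Spend your barcodes on additional days and tissues, even if that means a smaller panel. Whatever the detector, a node sample contains only cells that stayed. Antigen-specific Tregs appear to retain divided responders, so working Tregs could give you higher counts and weaker CFSE signals on day 3.

1. Pilot responders alone to find when they begin dividing, reach the spleen and decline in the node.
2. Cover that period with daily harvests of both arms. Assume days 3, 4 and 5 for now, with at least three to five mice per arm at each.
3. Collect the auricular node, spleen, injected ear and a distant node.
4. Count each suspension before barcoding, since the instrument records only some of the cells. Multiply total live cells by the live responder fraction, excluding CD90.1 Tregs, to get absolute numbers.
5. Compare CFSE distributions for every tissue and day. If generations resolve and you have enough divided and undivided cells, calculate the expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ), for Nᵢ cells in generation i. It cannot recover emigrants, and profiles near background can hide suppression.
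6. Check Annexin V and viability on fresh aliquots. Keep CXCR3 in the panel if the response is Th1, as reduced homing could lower ear counts.
7. Interpret all tissues side by side. Conclude that division is curbed if dilution and counts fall across sites with apoptosis unchanged. Suspect retention if divided cells build up in the node while the spleen and ear lag behind controls.

The retention idea rests on cell distributions during infection, and adjuvant may change its size and timing. You can check by adding both arms on daily FTY720, started just before injection, to block egress. Once you have verified that divided responders are nearly missing from the spleen, any remaining division deficit is unlikely to reflect exit.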